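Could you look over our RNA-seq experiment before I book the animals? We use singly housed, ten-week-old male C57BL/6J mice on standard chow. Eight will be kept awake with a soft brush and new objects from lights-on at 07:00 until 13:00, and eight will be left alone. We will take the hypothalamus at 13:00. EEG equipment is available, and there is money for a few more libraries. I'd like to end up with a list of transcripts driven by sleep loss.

A list from those two groups could label hunger or feeding responses as sleep responses. Even with chow available, your handled mice might lose around 5% of their weight. They might also eat no more than usual, or over twice as much. Experience is mixed across laboratories, so let your own measurements decide the design.

**Start with a pilot.** Weigh each animal at 13:00 on two ordinary days and at 13:00 after treatment. Express the change against its own two-day average. In both groups, measure chow eaten from 07:00 to 13:00, recovering crumbs from the bedding.

**Respond to extra eating.** Should intake climb, hold it to the control amount or empty both groups' hoppers. A larger meal does not rule out a deficit, so the weights still count.

**Respond to weight loss.** Should weight drop, spend your spare libraries on a third group, left undisturbed with chow removed from 07:00 to 13:00. This is the most valuable addition, because pair-feeding leaves the cost of staying awake unmatched. Your original groups keep their chow, and all stay in home cages with water. Tune the restriction in advance to give the same loss as handling, and use your EEG to see whether the fasted mice sleep. Collect everyone at 13:00, before any refeeding or rebound eating.

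**Size the gap and try closing it.** From hourly baseline records, fit intake = a + b × minutes awake. Predicted minus actual intake, summed over the session, approximates the shortfall. If weight fell and funds allow, add supplemented deprived mice and sleepers on the same diet, and verify that weight holds.

**Build the list.** Test deprived mice directly against fed sleepers and against fasted sleepers. Prioritize transcripts that pass both tests and persist with supplementation. Flag those mimicked by fasting as possibly metabolic. Assay corticosterone, which fasting and handling both raise. In your report, state that handling stress remains uncontrolled and that weight matching and supplementation still await validation.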